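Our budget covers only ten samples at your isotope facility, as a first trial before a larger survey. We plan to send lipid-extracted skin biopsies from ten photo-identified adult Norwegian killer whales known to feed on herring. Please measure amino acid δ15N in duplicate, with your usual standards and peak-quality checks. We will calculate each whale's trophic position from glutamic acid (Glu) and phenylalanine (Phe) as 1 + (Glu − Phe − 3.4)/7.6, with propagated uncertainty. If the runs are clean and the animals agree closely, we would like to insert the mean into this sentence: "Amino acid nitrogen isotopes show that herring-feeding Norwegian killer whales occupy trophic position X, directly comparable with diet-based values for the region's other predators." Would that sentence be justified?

What we would measure is the δ15N gap between glutamic acid and phenylalanine in skin protein. Your equation turns that into a trophic position by assuming a gap of 3.4‰ in the primary producers and a further 7.6‰ at every feeding step, so a small gap could mean either a low position or weak enrichment along the way.

The 3.4‰ is reasonable for a food web based on phytoplankton, and phenylalanine largely accounts for geographic differences in baseline. Duplicates, standards and peak checks cover analytical error. Skin reflects a limited period of feeding, but that suits a statement about whales known to eat herring.

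The 7.6‰ is less secure. It describes mainly invertebrates and fish low in the food web, whereas enrichment depends on dietary protein and nitrogen excretion. In a urea-excreting carnivore eating protein much like its own, it is expected to be considerably smaller. Herring sit at about position 3.2, putting their predators near 4.2 on a diet-based scale. If the step from herring to whale added, for illustration, only 3‰, your equation would return about 3.6. Any reduced enrichment in the herring would lower that further, so much of a real feeding step could go unregistered.

Clean runs and close agreement would not expose this, because all ten whales share the same physiology and would share the bias. Propagating uncertainty would widen the interval without moving its misplaced centre. An equation with a separate mammalian enrichment factor might come closer, but whale samples alone cannot independently establish both that factor and trophic position.

The sentence would therefore not be justified, as it would probably place these whales too low beside the region's other predators. Send the ten biopsies as a trial of precision and variation among animals, and report the result this way: "Skin from ten herring-feeding Norwegian killer whales showed a mean Glu − Phe δ15N difference of X‰; conversion to a trophic position comparable with diet-based values requires enrichment factors validated for these animals."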